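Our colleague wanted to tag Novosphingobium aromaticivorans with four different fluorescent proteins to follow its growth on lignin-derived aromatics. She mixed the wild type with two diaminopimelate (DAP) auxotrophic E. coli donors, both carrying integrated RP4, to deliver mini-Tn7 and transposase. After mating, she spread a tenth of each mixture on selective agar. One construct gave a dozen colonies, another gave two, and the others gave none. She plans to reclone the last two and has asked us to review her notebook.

Recloning is premature. Two-donor delivery into this species can be inefficient and can vary widely between matings, so blank plates say little about the constructs.

The most useful change is to include another E. coli strain carrying an RP4 helper plasmid such as pEVS104. Having RP4 in the donors does not make this pointless, although the benefit is unexplained. The helper should also require DAP.

She should bring washed cultures to OD600 3 and add 200 µL transposase donor, 400 µL transposon donor and 400 µL helper to 1 mL recipient. After pelleting at 4,000 × g, she should mate them on nonselective DAP agar for four hours at 30°C. She should then resuspend in 1 mL and select without DAP, including the concentrated remainder she previously discarded.

Supporting data are sparse, so she should compare integrants per viable recipient with and without helper, verifying junctions by PCR. Expressing tnsABCD in advance from a curable pBBR1 plasmid is a possible fallback, but its benefit is established only for Rhodobacter.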